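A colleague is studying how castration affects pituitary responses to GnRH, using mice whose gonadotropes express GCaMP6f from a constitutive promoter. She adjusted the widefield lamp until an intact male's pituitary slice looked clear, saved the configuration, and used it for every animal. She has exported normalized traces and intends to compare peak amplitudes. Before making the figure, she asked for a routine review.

The comparison should wait until she has inspected the raw movies, because the configuration was tested on only one hormonal state. Sharing a promoter does not ensure equal resting fluorescence, which also reflects calcium between events. Arcuate kisspeptin neurons can become severalfold brighter after gonadectomy with seemingly unchanged indicator protein and no added baseline events. Support for that is narrow, so in gonadotropes it is only a possibility to test.

First, she should look within each cell for pixels at the camera's ceiling during GnRH application. Clipped peaks cannot be recovered, and discarding those cells would selectively remove bright responders. Next, she should compare background-subtracted, event-free fluorescence in unsaturated frames, nesting cells within slices and animals.

If there is clipping, she needs new recordings, preceded by pilots of both groups at the highest GnRH concentration. Should no common setting work, she can equalize baseline histograms through illumination alone, documenting delivered power and checking that bleaching is similar.

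If nothing clipped, the recordings are usable. She should still show resting fluorescence beside ΔF/F0, since a larger denominator reduces apparent amplitude.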